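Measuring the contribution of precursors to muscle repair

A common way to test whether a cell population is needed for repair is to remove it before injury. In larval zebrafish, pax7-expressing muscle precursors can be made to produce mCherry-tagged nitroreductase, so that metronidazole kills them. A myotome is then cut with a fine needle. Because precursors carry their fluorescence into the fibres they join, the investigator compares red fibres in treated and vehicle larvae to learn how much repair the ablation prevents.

A simple total understates the effect of ablation, because fusion is not the only apparent route to a red fibre. Killed precursors release mCherry, which probably enters existing fibres damaged by the needle. This explanation is inferred from when and where the label appears. Vehicle and unwounded controls each lack one of the two necessary conditions, so neither reproduces it.

Each fibre must therefore be classified by its history. Image wounded and unwounded myotomes of both groups in 3D, at constant settings, after treatment but before injury, a few hours after injury, and daily for about three days. A fibre red in the first image carries pre-existing label. One that reddens within hours, only at a wound in an ablated larva, and then fades represents probable uptake. Exclude and report both classes.

Count as candidate repair only fibres gaining persistent label from about one to two days, setting the window from vehicle larvae. Where doubt remains, image every ten minutes and look for a mononucleate cell merging with the fibre as label spreads.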